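A simulated free energy curve can come out covered in wiggles that the molecule doesn't have. Fix the fit's noise at the sampling error alone, and every other discrepancy must be explained as real, so the curve bends to chase it.

Or calibrate a voltage-sensitive dye using assumed sodium and chloride permeabilities that are too high. The calculated voltage range shrinks and the dye seems too sensitive, although the fit is beautifully smooth. In both cases, something adjustable pays for something imposed.

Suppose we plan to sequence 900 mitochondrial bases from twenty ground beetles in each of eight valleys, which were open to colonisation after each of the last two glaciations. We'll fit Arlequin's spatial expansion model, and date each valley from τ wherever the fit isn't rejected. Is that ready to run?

Not yet, because the number of events is imposed, and a miscount will distort whatever can move. The model's single expansion is our assumed permeability, and τ, its time parameter, is our dye sensitivity. Two colonisations could leave two nonzero peaks in the distribution of pairwise differences. Then τ tends to follow the dominant peak while the test still passes, so valleys with one history can get very different dates.

Overlay observed and fitted curves for each valley, then pool valleys with no major barrier between them. If two peaks recur, don't average τ. Simulate one and two expansions, 1,000 replicates each, and compare before dating either peak.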